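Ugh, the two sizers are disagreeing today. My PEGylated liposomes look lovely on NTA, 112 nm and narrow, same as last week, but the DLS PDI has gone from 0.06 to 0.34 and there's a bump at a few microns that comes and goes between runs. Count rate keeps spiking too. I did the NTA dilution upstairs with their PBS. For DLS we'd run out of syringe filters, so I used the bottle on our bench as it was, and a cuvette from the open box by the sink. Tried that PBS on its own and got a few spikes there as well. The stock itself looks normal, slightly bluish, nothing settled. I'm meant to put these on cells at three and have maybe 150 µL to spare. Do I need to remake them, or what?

No, don't remake them. This is almost certainly dust or other particles from the unfiltered PBS or the open cuvette. Your blank spikes without any liposomes in it, the micron bump comes and goes, and the same stock looks normal by NTA in different buffer. Large particles scatter so strongly that a few can wreck the PDI.

One clean rerun should settle it in about 20 minutes, and it's worth doing because NTA can miss micron-sized material. Get some of the upstairs PBS, plus a 0.1 or 0.22 µm filter and a cuvette from a closed box if they have them. Discard the first millilitre through the filter and rinse the cuvette three times with filtered buffer. If there's no filter, use unopened sterile PBS from tissue culture.

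Run the blank first and look for a low, steady count rate. Then add stock to that same cuvette at your usual dilution. Around 10 to 20 µL in 1 mL is generally plenty, leaving most of your spare. Cap it, mix gently, allow two minutes to equilibrate and take three readings. If the PDI is back around 0.1 or below and the spikes have gone, go ahead at three.

If the blank still spikes, change the cuvette or buffer before spending any sample. Only a bump that persists over a clean blank would suggest real aggregates. In that case, spin a small aliquot at about 2,000 g for five minutes and measure the supernatant. If that cleans it up, you can treat the dosing material the same way, allowing for some lipid loss. If you simply run out of time for the rerun, I'd still dose, and keep 20 µL to measure afterwards.

Make the cell dilutions in sterile medium or fresh sterile PBS, and throw out the earlier DLS sample. Replace the bench bottle too, as particles in old PBS can be microbial growth.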